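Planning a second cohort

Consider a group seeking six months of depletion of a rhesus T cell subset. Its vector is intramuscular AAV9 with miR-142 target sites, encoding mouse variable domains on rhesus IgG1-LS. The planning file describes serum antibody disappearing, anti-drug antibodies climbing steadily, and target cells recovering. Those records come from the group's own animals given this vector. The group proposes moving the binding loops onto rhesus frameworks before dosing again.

The case for redesign depends on where the evidence of rejection comes from. Grafting is premature when its only justification is the poor record of vectored HIV antibodies. Those molecules carry unusually many somatic mutations, and their fate can be a poor guide to that of a mouse chimera, which may deplete cells for months without further engineering.

In this example, nothing has been extrapolated from another molecule. The simple construct has already been tried, and it shows all three signs of immune clearance: a growing anti-drug response, loss of circulating antibody, and return of the target. The group should proceed with its proposal.

Select closely matching rhesus germline frameworks, transfer the complementarity-determining regions, and retain any mouse framework residues needed to support them. Because grafting can weaken binding, compare affinity with that of the parent and check all relevant target allotypes. Then pilot the new vector in fresh AAV9-seronegative animals, following the same three measurements. Immunosuppression remains an alternative, although it may disturb the T cells under investigation.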